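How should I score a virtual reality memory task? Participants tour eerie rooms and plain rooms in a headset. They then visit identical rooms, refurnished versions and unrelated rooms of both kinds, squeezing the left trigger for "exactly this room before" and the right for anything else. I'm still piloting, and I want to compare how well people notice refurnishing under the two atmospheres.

Your right trigger means "anything else," so it records both "the sofa has changed" and "I don't remember this place." Rooms that are easily forgotten will collect correct answers without anyone noticing the furniture.

Replace the triggers with a menu offering "same room," "similar room" and "completely new room." For each participant and atmosphere, subtract the "similar" rate in unrelated rooms from that in refurnished rooms, and compare those differences. Scoring "new" instead could flip which atmosphere wins. That evidence comes from still pictures, so check both rankings in your headset data.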